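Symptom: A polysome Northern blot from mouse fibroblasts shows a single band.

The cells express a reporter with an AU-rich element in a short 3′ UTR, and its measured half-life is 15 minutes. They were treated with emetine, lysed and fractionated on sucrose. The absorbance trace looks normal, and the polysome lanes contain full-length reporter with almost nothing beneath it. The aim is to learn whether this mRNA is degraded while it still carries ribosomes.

Such blots arise because transcription keeps replacing intact mRNA, while each decay intermediate exists only briefly. Emetine holds ribosomes in place but leaves that imbalance, so a single band cannot exclude cotranslational decay.

The remedy is to stop transcription about one half-life before freezing the ribosomes. Add actinomycin D to 5 µg/mL, wait 15 minutes, then add emetine to 100 µg/mL in the same medium. Harvest ten minutes later and fractionate as before. Existing transcripts now enter decay without being replaced, which raises the proportion of fragments. Avoid a long wait, since the intact fraction falls roughly as 2^(−t/half-life).

Probe each end of the coding region separately. Shortened polysomal RNA seen only with the 3′ probe indicates 5′ to 3′ decay behind ribosomes.

These conditions come from fly cells and have only qualitative support. In fibroblasts, confirm that actinomycin D preserves the polysome profile, and also try a shorter wait and emetine alone. Keep whichever gives the best ratio of fragments to intact RNA with adequate signal.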